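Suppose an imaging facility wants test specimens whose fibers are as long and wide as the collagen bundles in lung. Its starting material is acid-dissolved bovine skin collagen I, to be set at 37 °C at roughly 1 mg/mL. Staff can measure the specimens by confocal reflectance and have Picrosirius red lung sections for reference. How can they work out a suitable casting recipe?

Fiber measurements record how collagen assembled once it was neutralized and warmed. Dilute collagen ordinarily forms a fine mesh, far from lung bundle dimensions. In acid-dissolved rat-tail collagen, crowding with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy can yield long, thick bundles. Bovine collagen may respond differently, so we derive a starting dose and then test it.

1. Treat each PEG coil as a sphere of hydrodynamic radius r, with volume v = (4/3)πr³.

2. At mass concentration c and molar mass M, there are cN/M coils per unit volume, where N is Avogadro's number. Their nominal occupancy is φ = cNv/M, so c = φM/(Nv).

3. Assuming r = 2.5 nm gives v ≈ 6.5 × 10⁻²⁰ mL. With M = 8,000 g/mol and φ = 1, c is about 200 mg/mL.

4. Because the radius is cubed, a 10% error in it shifts the answer by roughly 30%. The concentration therefore needs bracketing.

5. Equal-volume mixing halves the dose, so prepare about 400 mg/mL PEG in PBS. Dilute 4.5 mg/mL collagen to 2.25 mg/mL with 2× MEM, bring it to pH 7.5 with NaOH and combine the two solutions 1:1. Allow 1 hour at 37 °C, then wash twice with PBS.

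6. The equation fixes a dose but does not predict fiber size. In the rat-tail system, larger PEG gives smaller fibers at the same φ, for reasons that remain unsettled. Begin with 8 kDa.

7. Cast cell-free triplicates at 0%, 50% and 100% occupancy beside the existing recipe. Wash and image them identically, and run one ridge-detection analysis on both gels and lung sections.

Adopt PEG if it gives evenly spread bundles closer to lung dimensions, with acceptable stiffness. If it gives clumps or a finer mesh, adjust the concentration or choose another method.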